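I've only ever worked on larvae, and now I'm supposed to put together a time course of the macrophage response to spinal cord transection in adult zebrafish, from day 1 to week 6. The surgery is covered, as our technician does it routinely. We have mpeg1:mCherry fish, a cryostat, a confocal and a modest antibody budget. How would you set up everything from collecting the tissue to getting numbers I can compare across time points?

I'd use longitudinal cryosections and measure mCherry-positive area at fixed distances from the lesion, since crowded macrophages are hard to count. Practise on two spare fish first.

1. Collect at 1, 3, 7, 14, 28 and 42 days, with about six fish each, plus uninjured fish and early and late shams. Match age, size and sex, and allow 20% extra for losses.

2. After euthanasia, cut out about 1 cm of trunk around the lesion, trim the muscle and mark the rostral end. Leave the cord in the spine, because early stumps separate easily. Fix in 4% PFA overnight at 4°C.

3. Unlike larvae, adults need decalcifying, so give them about three days in 0.5 M EDTA, pH 8, at 4°C. Sink in 30% sucrose, embed in OCT and store at -80°C.

4. Cut 16 to 20 µm horizontal sections onto charged slides in three alternating series. Dry them for an hour so they stay attached.

5. Stain with anti-mCherry (start at 1:500, overnight at 4°C) and DAPI, mixing time points in each batch. Spend what remains on GFAP to outline the stumps and L-plastin to confirm leukocyte identity. Include a non-transgenic injured fish, as debris autofluoresces. The reporter can miss macrophages in freshly lesioned adult retina. That may not apply to cord, but check the overlap with L-plastin on days 1 and 3. If many mCherry-negative leukocytes aren't neutrophils by Mpx staining or nuclear shape, measure L-plastin throughout as well.

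6. Tile three to five sections per fish at 20x with 2 µm steps. Set exposure on a bright day 3 or 7 sample and keep it fixed.

7. Working blind in Fiji, project equal depths and apply one threshold rule. Measure percentage positive area in 200 µm bins out to 1 mm each way, scoring the gap separately. Count nucleated cells in a subset, since cell enlargement also increases area.

8. Average to one value per fish and region, then compare times by ANOVA, or a mixed model if you include distance.

Report the cells as mpeg1-positive, because the adult reporter also labels microglia and some B cells. If grey versus white matter matters most, use transverse sections instead.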